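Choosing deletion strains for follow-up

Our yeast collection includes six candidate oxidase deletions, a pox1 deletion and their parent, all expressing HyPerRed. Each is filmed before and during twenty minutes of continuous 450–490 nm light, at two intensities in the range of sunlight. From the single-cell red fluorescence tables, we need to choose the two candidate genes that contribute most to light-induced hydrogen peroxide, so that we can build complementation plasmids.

1. Do not rank strains by raw increase. Blue light bleaches HyPerRed cumulatively, while oxidation brightens it about twofold at most. Expect a plateau of a couple of minutes followed by a fall, steeper at the higher intensity, even as peroxide builds. Peak brightness could make every strain look unresponsive.

2. Film each strain expressing the peroxide-insensitive C199S variant at both intensities, with identical settings and timing. The whole ranking depends on this reference. A bleaching curve fitted to the active sensor cannot replace it, because the fit would remove real signal.

3. For both probes, compute f(t) = F(t)/F(before) from each cell's median fluorescence. This keeps expression differences out of the ranking.

4. Compute R(t) = f_sensor(t)/mean[f_C199S(t)] for the same strain, intensity and time. This cancels the shared fading. For illustration, 0.65 divided by 0.50 gives 1.3, a positive response in a cell that lost about a third of its brightness.

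5. Plot mean R with its uncertainty beside both uncorrected traces, so readers can see whether the sensor declined less than its control. The parent's R should exceed 1, especially under stronger light.

6. Test sensor against control using normalized per-cell values before bleaching correction, which preserves the control's scatter. Use a Mann–Whitney test if bright cells skew the distribution.

7. Add 0.4 mM peroxide under minimal illumination, and confirm that only the active probe responds in each strain. Otherwise, a faulty reporter could pass for a missing peroxide source.

8. Choose the two candidate deletions that most reduce R relative to the parent while sparing the response to added peroxide. The pox1 deletion should show this pattern too.

R gives relative changes rather than concentrations, and assumes that the probes bleach alike. Evidence for the trace shape is narrow, so measure the plateau and fading rate yourself. Dim light, intermittent light or a large peroxide dose may let raw fluorescence rise.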